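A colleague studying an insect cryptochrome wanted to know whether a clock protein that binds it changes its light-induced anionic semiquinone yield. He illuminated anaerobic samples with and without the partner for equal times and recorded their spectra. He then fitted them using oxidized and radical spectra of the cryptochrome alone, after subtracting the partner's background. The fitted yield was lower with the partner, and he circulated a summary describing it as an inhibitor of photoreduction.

The absorbance of a flavin radical depends on its surroundings, and a binding partner can lower it even while raising the radical yield. His fit would read any such weakening as fewer molecules, so the claim of inhibition is premature.

He should repeat the matched illuminations, freeze the samples promptly, and count spins by electron paramagnetic resonance (EPR). Double integrals recorded under identical, nonsaturating conditions can be converted to concentrations with an independent spin standard, since photoreduction may be incomplete. A dark sample will reveal any resting signal. The counts with and without the clock protein should decide his conclusion.

He should also generate the semiquinone first and then add the partner anaerobically, with no further actinic light or reductant. Subtracting the dilution-corrected spectra of the two components isolates the optical change, provided that EPR shows the radical has persisted.

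The warning comes from a single electron transfer flavoprotein and its partner, and may not apply to cryptochrome. If the spectra prove additive in each relevant redox state, his fitting approach stands.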